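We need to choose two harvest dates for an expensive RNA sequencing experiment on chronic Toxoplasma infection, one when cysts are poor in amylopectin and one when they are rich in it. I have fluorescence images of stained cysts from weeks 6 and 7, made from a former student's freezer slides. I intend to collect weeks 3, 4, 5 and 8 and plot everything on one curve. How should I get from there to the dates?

First find out how those freezer slides were preserved. Methanol fixation with storage at −20 °C lowers periodic acid–Schiff fluorescence. Such images can show trends among themselves, but splicing them into a brighter series could turn a peak into a dip and send you to the wrong weeks.

1. Collect weeks 6 and 7 again unless their preparation and imaging match the new series.
2. At every harvest, use 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then bank the slides in PBS at 4 °C. This is the decisive step. Like starch, amylopectin stays undissolved without help from alcohol.
3. Stain in one batch and photograph central sections of about 30 random cysts per week at one unsaturated exposure.
4. For each cyst, divide the pixels above a constant cutoff by its total pixels. Start with 50 on an 8-bit scale.
5. Sequence the weeks with the lowest and highest average fractions.

Prolonged PBS storage has not been validated, so split an early preparation and check whether five weeks of waiting changes its brightness.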